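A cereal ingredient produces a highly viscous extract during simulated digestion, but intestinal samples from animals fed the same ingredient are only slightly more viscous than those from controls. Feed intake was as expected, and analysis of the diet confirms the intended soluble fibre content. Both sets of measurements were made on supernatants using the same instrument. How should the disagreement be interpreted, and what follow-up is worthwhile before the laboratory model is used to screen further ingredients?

The model most likely overestimates viscosity in the gut, provided the digesta was measured fresh. Viscosity depends steeply on the concentration and size of dissolved polymers, and a soluble fibre assay guarantees neither. I would consider three causes, likeliest first.

1. The fibre is more dilute in the animal, because of secretions, drinking or incomplete release from the feed. Test the complete diet as fed, matching its particle size and the water content of the digesta.
2. The polymer is being shortened by cereal or microbial enzymes. Remove any heating or ethanol step in the simulated digestion that inactivates enzymes present in the feed, and match incubation to transit time.
3. Viscosity was lost or missed at sampling or in storage. Collect from fed animals at a fixed interval after eating, chill immediately and measure promptly.

If the cereal is rich in beta-glucan and the digesta was frozen, check storage first. Freezing can hide nearly all its thickening, probably by taking it out of solution. Measure supernatants before and after heating in sealed tubes at 80°C for 10 minutes and cooling. Heat controls too, since their viscosity can also rise. A much wider gap suggests a masked effect, which needs confirming in fresh, unheated digesta.

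To separate the other causes, measure polymer concentration in both supernatants, dilute the extract to match, and compare at the same temperature and shear rate. Agreement points to concentration, while thinner digesta suggests degradation, which size exclusion chromatography can confirm. Also reread fresh digesta supernatant after an hour on the bench, since a fall implicates handling.

Before screening, check the adjusted model against animal results for five or six contrasting ingredients. Correct ranking is enough, even if absolute values differ. If ranking fails, treat it as a measure of extractable viscosity only and confirm candidates in animals.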